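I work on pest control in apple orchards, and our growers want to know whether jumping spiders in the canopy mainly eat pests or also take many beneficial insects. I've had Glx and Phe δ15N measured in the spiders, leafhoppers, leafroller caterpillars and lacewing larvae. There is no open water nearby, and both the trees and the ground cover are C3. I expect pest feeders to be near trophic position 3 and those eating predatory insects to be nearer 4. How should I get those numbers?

These values arise because consumers enrich glutamic acid in nitrogen-15 as they process food, while phenylalanine changes little. The gap, D = δ15N_Glx − δ15N_Phe, starts near −8.4‰ in C3 leaves and grows about 7.6‰ with each insect step. A spider, however, appears to contribute only about 1.9‰.

The ordinary formula would therefore put your spiders some 0.75 too low. An animal living on predatory lacewings could score 3.25 and pass for a pest feeder. I would proceed this way:

1. Calculate the spiders' positions as 2 + (D + 8.4 − 1.89) / 7.64. Your orchard needs no algal baseline.
2. Calculate the insects' positions as 1 + (D + 8.4) / 7.64, without assuming the pests are exactly 2.
3. Subtract one from each spider's position and compare that dietary average with the pests and lacewings. Meals of other spiders will be undercounted.

Little evidence underlies the spider term, so carry its 1.39‰ standard deviation through. Before advising growers, you could verify it by rearing spiderlings on one known food and comparing their D with the food's.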